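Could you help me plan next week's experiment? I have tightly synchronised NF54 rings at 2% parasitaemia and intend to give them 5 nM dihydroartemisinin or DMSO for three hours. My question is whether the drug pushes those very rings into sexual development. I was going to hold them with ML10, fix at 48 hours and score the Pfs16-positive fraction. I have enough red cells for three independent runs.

Keep that stain as a side aliquot, and let recognisable gametocytes decide the answer. Treated rings can become Pfs16-positive more often without producing more gametocytes. DMSO and antibody controls cannot rule this out.

First, confirm in a parallel unblocked culture that most parasites survive your dose, since heavy killing makes rates unreliable.

Pulse on Monday, wash, and keep both main cultures in N-acetylglucosamine to prevent multiplication. On Tuesday, before schizonts rupture, determine total parasitaemia in each. On Friday, roughly 96 hours after invasion, make Giemsa smears and count D-shaped or elongated gametocytes per red cell. Leave out doubtful round forms.

Percentage conversion is 100 × Friday's gametocytaemia / Tuesday's parasitaemia. Show gametocytaemia as well, because a smaller denominator alone lifts the rate. Smear both arms again later in case the drug slowed development.

Finally, compare the drug-to-DMSO ratios from smears and staining. If only Pfs16 goes up, write "increased marker positivity without demonstrated conversion". Support for this discrepancy is slim and its cause is unknown, so your paired readouts are the check on whether it affects your line.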